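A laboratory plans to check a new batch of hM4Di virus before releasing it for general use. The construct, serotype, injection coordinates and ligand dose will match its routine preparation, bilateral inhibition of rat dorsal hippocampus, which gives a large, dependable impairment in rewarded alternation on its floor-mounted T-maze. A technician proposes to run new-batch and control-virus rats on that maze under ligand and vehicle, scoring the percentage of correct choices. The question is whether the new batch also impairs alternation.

**1. When would an ordinary T-maze be a poor test of whether inhibition affects memory?**

It is a poor test when the target is the rat dorsal subiculum, or the pathways linking the subicular region and anterior thalamus. Chemogenetic inhibition there leaves ordinary alternation without a clear impairment, yet impairs the same animals when the maze is turned 90° or 180° between sample and choice, with the start and goal defined by the room. Presumably the rats get by on features of the arms as long as these stay put. For those targets, a pretrained rotated condition belongs in the design from the beginning. For an unfamiliar manipulation, it is sensible to compare both versions.

**2. Which fact settles the choice of task here?**

The routine preparation already produces a large deficit on this very maze. Whatever cues the apparatus offers, they do not conceal the effect that the technician needs to see. Only the batch is changing, so a working batch should reproduce that effect. Rotation would cost extra training and would lack an established benchmark in this preparation.

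**3. How should the check be run and interpreted?**

Randomly assign rats to the new batch or the control virus, and allow the usual expression time. Train them to the laboratory's normal criterion. On each trial, force the rat into one arm for food, return it to the start for the customary delay, and reward it for choosing the opposite arm. Balance left and right samples. Test every rat under ligand and vehicle in counterbalanced order, with the scorer blind to condition. Then test the virus-by-drug interaction, compare the size of the impairment with the routine effect, and verify placement and expression histologically.

The technician should proceed on the stationary maze as proposed, and release the batch if it produces the familiar deficit.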